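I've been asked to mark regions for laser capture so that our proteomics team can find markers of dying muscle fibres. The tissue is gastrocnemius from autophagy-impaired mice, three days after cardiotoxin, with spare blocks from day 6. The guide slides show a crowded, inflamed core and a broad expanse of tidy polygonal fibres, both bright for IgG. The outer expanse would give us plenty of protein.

Those tidy fibres lie outside the inflammation. In autophagy-impaired muscle, such fibres can fill with IgG and draw dystrophin inward yet apparently recover, so our death markers could end up describing survivors.

I'll label positives with ordinary size and shape, peripheral nuclei and no adjacent infiltrate as leaky, and capture them apart from the infiltrated, necrotic ones. Their recovery is only an inference, so first I'll examine the matching area in the day 6 blocks. Survivors should remain large with peripheral nuclei, whereas replacements should be small, centrally nucleated and positive for embryonic myosin.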